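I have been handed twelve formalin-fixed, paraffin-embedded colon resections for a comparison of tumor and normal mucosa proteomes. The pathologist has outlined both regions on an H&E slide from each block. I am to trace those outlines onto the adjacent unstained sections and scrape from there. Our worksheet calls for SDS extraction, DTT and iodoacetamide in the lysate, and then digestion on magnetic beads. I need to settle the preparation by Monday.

Samples like these come from serial sections, with one slide serving as the map and its neighbors supplying the protein. What matters to me is which slide ends up in the tube.

If I were scraping the H&E slides themselves, reducing and alkylating in the lysate could cost me up to 80% of my peptides, with eosin the likely culprit. I would then wash the protein on beads before doing that chemistry. But my material comes from the unstained neighbors, which never went through the dye baths. The worksheet is right as written.

I will dewax, scrape the traced regions and de-crosslink in SDS buffer. DTT and then iodoacetamide go straight into the lysate. Next I will add SP3 beads at ten times the protein mass, bind in about 70% acetonitrile, wash and digest with trypsin. I will clean the peptides too, since some SDS can carry through. After measuring each yield, I can inject equal amounts and compare tumor with mucosa within each patient.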